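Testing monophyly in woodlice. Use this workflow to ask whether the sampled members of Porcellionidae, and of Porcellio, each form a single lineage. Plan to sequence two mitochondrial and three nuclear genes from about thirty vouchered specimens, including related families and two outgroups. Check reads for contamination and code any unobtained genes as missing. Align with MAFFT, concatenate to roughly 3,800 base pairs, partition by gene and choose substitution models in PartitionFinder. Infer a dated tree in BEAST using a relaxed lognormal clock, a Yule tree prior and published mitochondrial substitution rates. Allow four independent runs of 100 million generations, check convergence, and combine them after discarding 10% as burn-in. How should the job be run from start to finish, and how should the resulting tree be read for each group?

Your borrowed mitochondrial rates come from other lineages, and any mismatch will carry into the dates. However, it mostly rescales time and leaves group membership alone. The clock, Yule prior and substitution models could also favour particular groupings, but with 3,800 bases this should mainly affect short branches or the root. A quick maximum-likelihood tree without a clock will expose such dependence.

Go ahead by checking reads and protein translations, aligning each gene, trimming ambiguous regions, and concatenating with absent genes coded as missing. Run PartitionFinder, then link the tree across partitions in BEAST, applying the published rates only to the mitochondrial genes and estimating the nuclear rates. Leave Porcellionidae and Porcellio unconstrained. Confirm that all four runs agree on parameters and clades, with effective sample sizes above 200 and 10% burn-in sufficient. Combine them in LogCombiner, summarise in TreeAnnotator and check the outgroup placement.

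For each group, find its members' most recent common ancestor. If it has no other sampled descendants and a posterior probability of at least 0.95, monophyly is supported. Well-supported nesting of outsiders, or placement of members elsewhere, rejects it, while weak support leaves it unresolved. Limit your conclusions to the sampled species and treat the dates as approximate.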